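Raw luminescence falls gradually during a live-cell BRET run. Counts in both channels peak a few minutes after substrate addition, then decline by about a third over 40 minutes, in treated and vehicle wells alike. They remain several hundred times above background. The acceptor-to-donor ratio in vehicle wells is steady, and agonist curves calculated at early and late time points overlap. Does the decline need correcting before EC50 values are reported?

No, the decline needs no correction. A gradual fall in both channels is expected as the substrate is consumed and oxidizes, and taking the ratio cancels it. Your steady vehicle ratio, ample counts and overlapping early and late curves show that this is working.

Calculate the ratio for each well, subtract the time-matched vehicle ratio and fit as usual. Use the same read time or averaging window across experiments, and state it in the methods. Fit each independent experiment separately, then report the mean pEC50 with its confidence interval and the corresponding EC50.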